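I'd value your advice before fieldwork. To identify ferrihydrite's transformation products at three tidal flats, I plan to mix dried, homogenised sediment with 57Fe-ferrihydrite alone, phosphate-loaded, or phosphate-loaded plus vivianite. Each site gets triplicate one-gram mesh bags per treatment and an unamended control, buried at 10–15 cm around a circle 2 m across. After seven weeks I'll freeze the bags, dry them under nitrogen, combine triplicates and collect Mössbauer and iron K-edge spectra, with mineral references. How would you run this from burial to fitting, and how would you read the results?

My first thought is that pooling could blur differences between burial spots. But the bags share homogenised sediment, depth and a small plot, and spectra add, so pooling cannot invent a mineral. A product confined to one bag would be diluted threefold, which matters mainly for minor phases. For identifying major products, I'm comfortable pooling.

Could native iron mislead me? It is only about 2% 57Fe, so a highly enriched spike supplying a tenth of total iron gives roughly 85% of the Mössbauer signal. Natural-abundance vivianite likewise contributes little, although K-edge spectra see all the iron.

I'd therefore go ahead, archiving each starting mixture and recording porewater pH, sulfide, Fe(II) and phosphate at burial and recovery. I'd seal recovered bags anoxically at once, freeze, dry under nitrogen, pool equal masses within site and treatment, and mount without air exposure. I'd collect Mössbauer spectra at 77 K and about 5 K, fitting consistently against ferrihydrite, vivianite, green rust, siderite, iron sulfides, goethite and lepidocrocite, and include unamended sediment in the K-edge fits. I'd read Mössbauer areas as the label's average fate and K-edge fits as bulk corroboration, counting vivianite as new where it exceeds the starting mixture's signal.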